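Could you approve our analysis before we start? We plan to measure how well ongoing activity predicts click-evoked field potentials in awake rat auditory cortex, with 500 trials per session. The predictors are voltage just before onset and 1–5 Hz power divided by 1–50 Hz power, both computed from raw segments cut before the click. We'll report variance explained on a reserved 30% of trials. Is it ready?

Most reviewers would ask about a filter smearing the response backward, but cutting the raw segments before the click rules that out.

My concern is a fixed cutoff borrowed from a different physiological state. When the informative variation moves beyond such a cutoff, the measurement misses it, and the system looks more random than it is.

Your 5 Hz limit comes from anesthetized animals. In awake mouse barrel cortex it hides about a third of what these predictors can explain, probably because quiet and active waking differ up to about 20 Hz. I suspect your estimate would also be low, although a different species and area need their own check.

Make the numerator band a fitted parameter. For each session, try several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz, choosing by five-fold cross-validation within the training trials. Then score the winner and 1–5 Hz on the reserved trials. If the narrow band is costing you, the gain should exceed two resampling standard errors. Report each score with its band.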